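After formalin, alcohol, xylene and molten wax, a slice of mouse lung can still shine with the fluorescent protein its cells made in life. Strongly expressing cells probably contain so much that a surviving fraction suffices, and lengthy antibody staining may be unnecessary. An abundant marker can thus remain readable long after the biology has stopped.

**Worked case**

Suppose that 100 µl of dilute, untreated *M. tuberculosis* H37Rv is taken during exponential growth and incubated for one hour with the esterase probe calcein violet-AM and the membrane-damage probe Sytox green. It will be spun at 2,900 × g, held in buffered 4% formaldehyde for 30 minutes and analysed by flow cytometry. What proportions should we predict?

Once again, fluorescence acquired in life is read after chemical killing. The bacterium stands in for the lung cell, and accumulated calcein for its protein. Predicting only 60–70% live, to allow for poor uptake and fixation damage, would make a deteriorating culture look normal.

Calcein is a small dye, so the protein's explanation need not apply, and why it persists is unknown. Empirically, it loads well and both stains survive. Predict about 90–95% calcein-only and 0–5% Sytox-only. Draw the Sytox boundary around the stained live population, since unstained cells alone can put it too low. Should 60–70% appear, check that gate, then look for the double-positive cells of an ageing culture.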